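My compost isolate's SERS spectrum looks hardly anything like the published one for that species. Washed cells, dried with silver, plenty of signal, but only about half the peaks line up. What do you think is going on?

Most likely nothing is wrong with your isolate, and you and the authors are measuring under different conditions. Bacterial SERS spectra aren't fixed species fingerprints, so half the peaks matching is unremarkable and neither confirms nor rules out the identification.

The biggest suspects are the silver and the laser. Colloid chemistry determines which molecules reach the surface, and wavelength determines which dominate. At 532 nm, cytochromes, flavins or carotenoids can stand out, whereas at 785 nm you mostly see purines released by the cells. Match the paper's wavelength and colloid if you can, and check that it reports SERS rather than ordinary Raman.

Next comes the state of the cells. Medium, age and time spent in water all change the purine mixture, shifting the balance of bands around 660 and 730 cm⁻¹, and strains differ too. Copy the published growth conditions and fix the interval between washing and drying, say at 15 minutes. If yours is Pseudomonas aeruginosa, check both spectra for pyocyanin near 1350, 1560 and 1600 cm⁻¹. Drying seems to release it from washed cells, so it can dominate at some ages regardless of broth colour. Compare an earlier and a later harvest to check.

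Some peaks may also be background, in your spectrum or theirs. The quickest check is to dry colloid alone, colloid with diluted sterile medium, and colloid with your last wash beside a fresh sample. Peaks in the first come from the colloid, often citrate. Peaks shared with the medium suggest carryover, so try another wash, bearing in mind that media contain purines too. A last wash that resembles the cells but not the medium points to released metabolites, which is normal. In the same session, check silicon at 520.7 cm⁻¹ and repeat at a tenth of the power, since burning adds broad bands near 1350 and 1580. Allow about 5 to 10 cm⁻¹ when matching peaks.

If averages of about 20 positions agree across three independent cultures and differ from the blanks, trust your spectrum and carry on. For a meaningful comparison, run a reference strain alongside it with your own protocol. If the identity is in doubt, restreak for purity and sequence the 16S rRNA gene.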